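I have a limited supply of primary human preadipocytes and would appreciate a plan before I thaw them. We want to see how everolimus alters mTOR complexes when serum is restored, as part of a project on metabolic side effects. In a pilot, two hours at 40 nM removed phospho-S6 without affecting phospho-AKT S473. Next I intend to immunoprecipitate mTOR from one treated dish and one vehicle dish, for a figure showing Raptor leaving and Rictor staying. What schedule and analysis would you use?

Design the experiment to detect a fall in Rictor too. Your pilot shows selective inhibition of signaling, but everolimus can reduce recovery of both partners within two hours while phospho-AKT stays level. A single pair of dishes could miss a modest decrease and seem to confirm your intended figure.

Spend your cells on about four independent, matched sets of starved, refed vehicle and refed drug cultures. The starved dish helps distinguish a blocked refeeding increase from loss of existing complexes. If the cells tolerate it, starve for twelve hours, with drug during the last hour and one further hour in serum. Lyse in 1% digitonin and save some lysate for both phosphoproteins.

Blot the precipitates for mTOR, Raptor and Rictor. For each partner, relative recovery is its ratio to precipitated mTOR with drug, divided by that ratio with vehicle. Verify any decrease by reciprocal IP.

Label lower Rictor as reduced recoverable association, since weakened complexes may come apart only on lysis. These conditions derive from one mouse fibroblast line, so let your replicates decide whether preadipocytes behave similarly.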